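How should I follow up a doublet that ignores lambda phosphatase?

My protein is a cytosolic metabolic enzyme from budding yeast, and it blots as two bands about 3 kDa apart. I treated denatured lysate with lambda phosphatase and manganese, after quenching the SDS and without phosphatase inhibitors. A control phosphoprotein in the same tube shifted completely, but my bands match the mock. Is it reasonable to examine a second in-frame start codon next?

Yes, mutate that second start codon and see whether the lower band disappears. Keep cleavage in mind if it stays.

With an N-glycosylated protein, I would first repeat the phosphatase treatment after PNGase F, because such doublets sometimes merge only with both enzymes, even when the control works. Your enzyme is cytosolic, so it never meets the N-glycosylation machinery, and that digest would add nothing.

The ordinary reading applies: phosphate is unlikely to explain this gap. The protein could still carry phosphate that resists removal or causes no shift.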